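A geneticist would naturally assume that a caller able to find a modest deletion will find a bigger one. I have been reading that a default depth filter can reject the larger event, even though it is visible in the aligned reads. An affected person then appears to be a carrier.

Electrophysiology has a counterpart. Leak distorts the tiny proton currents of fragile suppressor cells, so standard amplitude and voltage criteria would probably throw out valid recordings. In each case the rule fails on a particular class, and repetition cannot repair that.

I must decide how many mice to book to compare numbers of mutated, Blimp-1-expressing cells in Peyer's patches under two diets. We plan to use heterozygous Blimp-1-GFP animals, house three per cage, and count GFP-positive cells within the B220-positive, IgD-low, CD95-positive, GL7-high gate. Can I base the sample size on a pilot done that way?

My acceptance criterion is GL7, and the vulnerable class is the differentiating cell. In the early splenic response, GL7 appears to fall as Blimp-1 rises, taking mutated cells outside the gate. If gut cells behave similarly, a diet that speeds differentiation could seem to reduce their number, however many mice I book. For this tissue that is only a suspicion.

I'll settle the gates before estimating variance. In the pilot I'll leave GL7 unrestricted, plot it against GFP, and sequence each fraction against follicular controls. I'll sample conventional plasma cells too, since these may be well mutated in a chronic response. Among cells with little or no GL7, the spleen pattern predicts mutated bright cells and mostly germline dim ones. If that holds, I'll add the bright cells to my GL7-positive count, exclude the GL7-negative dim cells, and calculate replication from those totals.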